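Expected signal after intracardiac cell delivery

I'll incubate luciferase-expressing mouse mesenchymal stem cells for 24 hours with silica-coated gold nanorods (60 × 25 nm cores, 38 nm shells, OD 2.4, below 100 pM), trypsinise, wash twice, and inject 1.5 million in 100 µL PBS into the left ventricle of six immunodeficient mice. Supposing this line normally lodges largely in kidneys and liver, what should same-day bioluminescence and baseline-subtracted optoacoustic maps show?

Your subtraction assumes that only the nanorods change between scans, but position, blood volume and oxygenation can change too. That matters in blood-rich kidneys and liver, especially as these rods probably peak at roughly 650–700 nm, where deoxyhaemoglobin absorbs appreciably. For scale, if each cell carries roughly 10,000–100,000 rods and a tenth of the dose reaches a 0.2 mL kidney, you get about 10–100 pM there. Judging from your labelling medium, that adds absorption of the order of 0.5–5 per cm, comparable to or above the tissue's own. Modest physiological drift should be smaller, although it could obscure sparsely seeded regions. Keep position and anaesthesia matched, and use multispectral unmixing.

The reference spectrum could also mislead if rods packed into endosomes behaved differently from rods in suspension. Bare rods couple and change their spectra, but your shells hold neighbouring cores about 76 nm apart, more than a rod length. Coupling should be weak, and the spectrum should largely carry over.

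Finally, the two methods report different things: luciferase requires living cells, whereas gold remains visible in debris or macrophages. A substantially different map would require extensive cell death or free rod carryover. After two washes and only a few hours, most gold should still be with the injected cells.

You should therefore see broadly matching distributions. Bioluminescence should show a diffuse abdominal signal strongest over the kidneys and liver, with some signal elsewhere, including the head, as expected after arterial delivery. The optoacoustic maps should show increased nanorod signal in the same organs, probably clearest in the renal cortex and more diffuse in the liver. Organ intensity ratios need not match, because depth attenuates the two signals differently. A mouse with predominantly lung signal most likely had a misplaced injection.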